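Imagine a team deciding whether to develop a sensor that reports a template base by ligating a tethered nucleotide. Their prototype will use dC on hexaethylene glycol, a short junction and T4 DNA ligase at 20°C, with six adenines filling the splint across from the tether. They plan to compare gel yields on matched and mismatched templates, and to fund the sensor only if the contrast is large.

Their funding decision rests on a ratio, so look first at its numerator. Those six adenines will suppress the correctly matched product, giving roughly 10 to 40 times less than six thymidines would. The likely reason is that adenines remain stacked and hold the junction too far away, while thymidines loop aside. The team could end up comparing two nearly empty lanes and abandoning a workable idea.

They should put two thymidines in both the matched and mismatched splints. Each reaction gets 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase. ATP stays at 33 µM or lower, because the familiar 1 mM leaves adenylated intermediate. After six hours, matched dC should be about 90% ligated.

Remember that a strong signal does not establish accuracy. Tethered dT, for example, can ligate substantially opposite G with two thymidines, an error that two adenines suppress, so any base added later needs its own mismatch check. For this dC prototype, base the funding decision on the contrast between the two-thymidine splints.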